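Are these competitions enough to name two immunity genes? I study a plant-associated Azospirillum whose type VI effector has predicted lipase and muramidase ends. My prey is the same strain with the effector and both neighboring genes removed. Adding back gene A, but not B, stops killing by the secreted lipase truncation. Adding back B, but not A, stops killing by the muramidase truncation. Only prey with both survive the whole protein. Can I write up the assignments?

Yes, A pairs with the lipase end and B with the muramidase end. Competition against kin misleads when the producer's species tolerates a delivered domain even without immunity, leaving no killing for the partner gene to prevent. In that event, you would repeat the mapping in a susceptible second species, using an attacker cleared of its other antibacterial effectors. Your kin die from each truncation, though, and a different gene rescues them each time. Both pairs are resolved, so another prey species is unnecessary for these assignments.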